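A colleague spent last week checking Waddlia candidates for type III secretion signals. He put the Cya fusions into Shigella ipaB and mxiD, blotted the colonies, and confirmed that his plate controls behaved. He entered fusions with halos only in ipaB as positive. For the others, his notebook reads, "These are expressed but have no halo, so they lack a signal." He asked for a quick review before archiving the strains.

Review: The positive entries stand, but the negative ones are premature. Expression shows that a fusion was made, and plate controls show that the blot worked. Neither guarantees that secretion will produce a halo. If his candidates were well chosen, more than half of the rejected ones could be secreted, though only retesting will tell.

He should grow every rejected fusion in both strains in broth, spin down exponential cultures, and concentrate the medium about 25-fold relative to the cells. After blotting both fractions for Cya, he should reprobe for cAMP receptor protein, which must stay cellular, and IpaD, which ipaB must release.

He should also resist counting every supernatant band as a recovery. Using unsaturated exposures, he can divide each intensity by the culture volume loaded and express the supernatant as a share of the total. There is no established pass mark, so known secreted and non-secreted fusions belong alongside.

A clear share from ipaB alone reverses his call. No band, or a trace beside an enormous pellet band, supports it. Anything with failed expression, a failed control or release by mxiD stays open.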